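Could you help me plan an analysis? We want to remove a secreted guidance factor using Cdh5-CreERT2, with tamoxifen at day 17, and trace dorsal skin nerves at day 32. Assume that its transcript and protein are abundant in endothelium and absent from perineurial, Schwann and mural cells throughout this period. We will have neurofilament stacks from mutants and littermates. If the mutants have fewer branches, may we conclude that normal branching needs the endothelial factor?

Yes, you may. This driver causes trouble when a gene is expressed in, and deleted from, the other cells it reaches. In dorsal skin that chiefly means the perineurial wrapping of nerve bundles, where a defect could be mistaken for an influence of vessels. Your factor is absent from those cells, and from Schwann and mural cells too. Recombination there removes nothing they were making, so you have no need of a second driver.

Run it as an ordinary conditional knockout.

1. Give mutants and control littermates the same tamoxifen treatment, and collect the same region of back skin at a matched hair-cycle stage.

2. Confirm that CD31-positive cells lose the factor in the mutants.

3. Stain thick sections for neurofilament and CD31, and acquire all stacks with the same settings.

4. Count branches per nerve blind to genotype, and compare the groups with each mouse as one replicate.

If branching falls in the mutants, report that the endothelial factor is required for normal nerve branching.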